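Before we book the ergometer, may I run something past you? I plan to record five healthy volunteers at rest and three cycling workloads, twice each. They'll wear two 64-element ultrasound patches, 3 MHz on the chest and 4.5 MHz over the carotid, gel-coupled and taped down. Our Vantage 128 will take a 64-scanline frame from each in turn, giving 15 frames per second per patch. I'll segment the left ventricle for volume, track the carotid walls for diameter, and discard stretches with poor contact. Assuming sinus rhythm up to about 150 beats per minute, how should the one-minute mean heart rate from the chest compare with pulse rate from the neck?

Let me start with the timing, since the patches take turns. At 15 frames per second each, a carotid frame comes about 33 milliseconds after the corresponding chest frame. That would matter if you wanted pulse transit time, which is itself only tens of milliseconds. For a rate, though, a fixed offset just slides one trace along without changing the spacing of its beats. At worst it moves one beat across the edge of your one-minute window, and the same goes for the real delay between ejection and the pulse reaching the neck.

Is the sampling fast enough? At 150 beats per minute the cycle lasts 400 milliseconds, giving six frames per beat. The 2.5 Hz fundamental is well below the 7.5 Hz Nyquist limit. Individual peaks will be coarsely timed, but that error largely cancels over a minute, and the ventricular volumes need not be accurate for you to count their cycles.

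In healthy people in sinus rhythm, every contraction ejects blood and produces one carotid expansion, so there is no pulse deficit to expect. Provided you compare the same retained stretches from both patches, they are counting the same events.

The two mean rates should agree to within roughly one beat per minute, at rest and at all three workloads, rising together along the line of identity with no systematic bias. Go ahead and book the ergometer.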